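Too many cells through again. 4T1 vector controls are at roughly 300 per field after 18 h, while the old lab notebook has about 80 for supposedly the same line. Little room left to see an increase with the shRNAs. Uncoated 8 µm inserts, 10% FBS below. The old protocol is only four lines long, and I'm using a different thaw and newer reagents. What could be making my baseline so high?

Most likely your protocol differs in something those four lines leave out, especially seeding number, starvation or field size. 4T1 cells migrate readily, so 300 per field after 18 hours towards 10% FBS doesn't mean anything is wrong with them.

Check the counting first, because it's free. A 10x field covers four times the area of a 20x field, which is almost exactly your discrepancy, and a different camera can do something similar. Find an old image or ask its owner, and compare cells per square millimetre. Also focus through one of your membranes to make sure you aren't counting cells left on top after swabbing.

Next, consider the setup. More cells or a starvation step the original user skipped could raise counts considerably. Check whether the old number meant cells per insert or per millilitre, and whether those inserts had Matrigel, which would cut passage substantially. After that come the serum lot and the thaw, since attractant strength varies and 4T1 behaviour shifts with passage and confluence. If old stocks survive, compare old and new cells against old and new serum in one run. Include parental cells to see whether transduction and selection changed the baseline, and test for mycoplasma.

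You don't need to reproduce the notebook to get a usable assay, though. Assuming 24-well inserts, I'd seed 25,000 and 50,000 vector cells in serum-free medium, with 2% or 10% FBS below, and fix at 8 hours. That's eight inserts in duplicate, plus a pair without attractant. Choose a condition giving roughly 50 to 100 per field, clearly above background, then stick to one serum lot and a narrow passage range. The shorter run also reduces the contribution from proliferation.

If counts remain high, go down to 5 or 6 hours. Cut time or serum before cutting density much further, particularly if your shRNAs target adhesion, because sparse seeding can hide an effect that depends on cell contact. If the target is a junction protein, also try settling 50,000 cells on the insert for 12 hours, serum-free on both sides, before moving it over serum, since freshly detached controls may cross before rebuilding their junctions.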